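A label that moves away from its maker can make neighbours look like makers too. In plant roots, some of a red reporter meant for an internal compartment stays free and passes into adjacent cells. The resulting halo resembles weak gene activity. In general, finding a product somewhere does not establish that it was made there.

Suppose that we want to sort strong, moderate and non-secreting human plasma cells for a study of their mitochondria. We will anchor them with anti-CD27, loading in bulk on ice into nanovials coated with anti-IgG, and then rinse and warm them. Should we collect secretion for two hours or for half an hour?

The groups depend on assigning a diffusible product to individual cells.

| Root | Nanovials |
|---|---|
| Expressing cell | IgG secretor |
| Free reporter | IgG released during cold loading |
| Halo | Signal around non-secretors |

Non-secretors will contaminate the moderate group under either schedule, because the transfer precedes collection. In roots, the signal's position within a cell reveals the borrowed protein. Captured IgG offers no such clue, so prevent the transfer.

Add unconjugated anti-IgG at about 25 µg/mL to the cells before combining them with nanovials, even on ice. Remove it with two cold rinses before warming. Then choose half an hour, because nanovials have limited capacity, and longer collection lets moderate secretors catch up with strong ones.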